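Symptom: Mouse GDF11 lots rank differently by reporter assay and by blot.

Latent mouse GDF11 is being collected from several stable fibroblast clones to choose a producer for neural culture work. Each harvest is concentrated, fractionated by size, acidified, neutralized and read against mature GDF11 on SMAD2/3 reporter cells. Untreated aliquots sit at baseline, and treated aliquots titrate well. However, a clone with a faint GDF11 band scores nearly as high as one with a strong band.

Possible cause: Acid may be activating a host factor that the reporter also detects. Such a factor would pass both the untreated control and the titration, and it would flatter poor producers most. Latent TGFβ is plausible but unproven.

Test: Process empty-vector medium with the same volume, fractions and concentration factor. Incubate this mock, each lot and buffer at pH 2.5 for an hour, and neutralize. Read them below saturation, with and without 100 nM GASP1, a selective GDF8 and GDF11 antagonist. Verify that it abolishes a comparable dose of standard. The signal it leaves should approximate the activated mock. An active mock with inactive buffer implicates the medium.

Remedy: Rank clones by GASP1-sensitive activity alone. Interpolate on the nonlinear GDF11 curve first, then calculate (unblocked equivalents − blocked equivalents) × dilution factor. Accept the value if dilutions agree and standard added to activated mock is recovered. Repurify lots that are mostly background.

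Confirmation: Give unacidified material to reporter cells transfected the previous day with the protease TLL2, alongside mock, GASP1 and no-TLL2 controls. Expect TLL2-dependent activity that GASP1 blocks, though activation efficiency may differ from that of acid.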